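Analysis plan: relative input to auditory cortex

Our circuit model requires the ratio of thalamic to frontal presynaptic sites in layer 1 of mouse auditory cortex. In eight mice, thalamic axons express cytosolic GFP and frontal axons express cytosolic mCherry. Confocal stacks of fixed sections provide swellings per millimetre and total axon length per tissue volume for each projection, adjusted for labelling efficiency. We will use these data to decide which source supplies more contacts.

We will calibrate each projection separately before computing the ratio. Swelling counts include non-synaptic thickenings and omit shaft synapses. These errors need not match between pathways, so they could create or reverse an apparent difference.

Confocal stacks will be registered to volume electron microscopy using vessel branch points. On matched axons, we will verify tracings, inspect swellings to obtain p, the fraction that are synaptic, and search shafts to obtain s, the fraction of presynaptic sites detected optically.

Each projection's input will be its swelling density × axon length per volume × p / s. The ratio's interval will include uncertainty in all four fractions and resampling of mice.

Synaptic fractions can range from roughly two thirds to nearly all. The evidence is limited, labs disagree, and pathway effects have not been separated from method effects, so we will borrow no factor.

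If calibration fails, we will report the raw ratio and vary assumed p (0.6–0.95) and s (0.7–1) independently for each projection. Under those assumptions, even a twofold raw difference leaves the ranking unresolved.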